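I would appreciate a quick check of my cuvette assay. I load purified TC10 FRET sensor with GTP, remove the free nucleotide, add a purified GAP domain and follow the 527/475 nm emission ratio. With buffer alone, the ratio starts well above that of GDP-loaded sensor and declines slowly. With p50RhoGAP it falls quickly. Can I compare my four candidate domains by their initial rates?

Yes, go ahead in the cuvette. GAP effects can be hidden when the sensor is inside adherent cells that are trypsinized before reading, because harvesting can switch it off first. Your sensor is purified and loaded with GTP, so its starting state does not depend on a harvest, and your controls show that it can respond. Run the four domains at equal concentrations with the same amount of sensor. Fit the early linear part of each trace, subtract the buffer-only slope, and compare the corrected rates across replicate reactions.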